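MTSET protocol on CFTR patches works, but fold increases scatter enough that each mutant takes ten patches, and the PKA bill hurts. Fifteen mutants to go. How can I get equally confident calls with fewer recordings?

Your best bet is to standardize activity before adding MTSET. If it acts on gating, fold increase depends heavily on starting phosphorylation: channels reaching an open probability of 0.6 give sixfold from 0.1, but only twofold from 0.3. Check whether your biggest responses came from slowly or incompletely activated patches.

Unless you're testing for PKA-independent opening, activate to a true plateau, typically with 75 to 100 nM PKA and 1 to 2 mM MgATP, using one enzyme lot, single-use aliquots and fixed timing. Keep PKA present through modification, but remove DTT, which consumes MTSET. Full activation shrinks the fold changes, so confirm on one known responder that precision improves enough to compensate.

If scatter instead follows baseline drift or small currents, correct for rundown and subtract the ATP-free leak. If it follows time of day, dilute MTSET immediately before each application.

Analyze log ratios against a pooled parent control, interleaved across days. If that parent is C832A, cytoplasmic MTSET can raise its current two- to threefold, so a hit must exceed the parent's rise. This may not hold everywhere, so measure yours first. Set your effect threshold beforehand, record four patches per mutant, and extend only ambiguous cases to eight, using 97.5% confidence intervals to allow for the two looks. If scatter remains, finish each patch with a potentiator such as VX-770 to estimate its headroom, remembering that mutants may respond differently.

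To cut the bill further, add PKA to a small static bath, or purify the catalytic subunit from E. coli.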